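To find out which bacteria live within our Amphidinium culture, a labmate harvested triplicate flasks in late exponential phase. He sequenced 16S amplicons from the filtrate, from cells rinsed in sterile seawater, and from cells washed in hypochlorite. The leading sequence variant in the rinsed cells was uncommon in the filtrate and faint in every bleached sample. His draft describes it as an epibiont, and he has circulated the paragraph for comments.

Replace "epibiont" with "closely associated, location unresolved," and give the percentages for both rinsed and bleached cells. Add that the decline fits surface attachment, an internal bacterium with an extracellular stage, or loss of internal DNA during washing.

The reason is that a true resident of algal cells can account for roughly a third of reads after rinsing and less than 5% after bleaching. Hypochlorite might reach its DNA through the host, or might destroy a more numerous stage outside. Either would happen in every flask, so agreement among triplicates settles nothing. This caution rests on a single symbiont, and internal DNA damage remains unproven. It supplies no correction factor, and his variant could still be a surface dweller.

He can find out as follows.

1. Base the claim of association on rinsed cells versus filtrate. Do not convert the bleached-to-rinsed ratio into a proportion inside.
2. Place the variant in a phylogenetic tree. Membership of an obligately intracellular group would favor internal replication despite the decline.
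3. Sequence 18S to see whether another eukaryote in the flasks could be its host.
4. Perform fluorescence in situ hybridization (FISH) with a taxon-specific probe and an antisense control. This is the deciding step. Use orthogonal views of confocal stacks to distinguish internal from surface signal, and confirm by transmission electron microscopy if possible.
5. Inspect many cells, since even the leading variant may be absent from most. Combine digital PCR with FISH flow cytometry to calculate bacteria per positive cell = taxon 16S copies ÷ (16S copies per genome × host cells × fraction positive). The answer includes attached bacteria.
6. Repeat the sampling from early growth through stationary phase, because relative abundance can shift more than threefold.

The draft can name a location once the images show one.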